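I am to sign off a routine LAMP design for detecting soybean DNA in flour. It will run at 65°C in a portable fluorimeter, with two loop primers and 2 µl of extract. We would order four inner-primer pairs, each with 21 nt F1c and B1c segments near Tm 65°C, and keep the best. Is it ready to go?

Those Tm values describe two independent strands, but the segments will be closing hairpins. Pairing within a molecule is probably sturdier than such figures imply, and length added just to reach the figure may invite stray priming. All four of our pairs would carry that burden, so we could settle for a slow assay, or one that flags soy-free flour.

I'll change the order first. LAMP is often faster or cleaner with 12-17 nt stems, and only a screen will tell whether ours is. I'll cut F1c and B1c back together from their 5′ ends, to about 17, 15-16, 14 and 12 nt (roughly 57, 52, 47 and 40°C), allowing extra bases where they are AT-rich. After 90 minutes with replicate positives and blanks, I'll grade each pair on its worst blank and keep the quickest in the top grade.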